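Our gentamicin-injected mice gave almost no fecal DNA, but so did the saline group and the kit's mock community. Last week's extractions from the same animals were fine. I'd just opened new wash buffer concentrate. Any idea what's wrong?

My best bet is that the ethanol wasn't added to the new wash concentrate. Without it, DNA washes off the silica membrane. The failed mock community points to the extraction or measurement, so gentamicin isn't the explanation.

Check the bottle's tick box and liquid level, and ask whether anyone added ethanol. If it was definitely missed, add 96 to 100% ethanol as the label specifies, scaled down for any concentrate already used. If you're unsure, make up a fresh bottle, since adding 70% ethanol or the wrong volume can cause the same problem.

Before using more samples, extract two mock aliquots side by side, one with the suspect wash and one with freshly prepared wash. Measure last week's DNA alongside them. If only the fresh wash works, you have your answer. If the old DNA also reads low, remake the quantification reagent and standards, because your extracts may be fine. If both extractions fail but the old DNA reads normally, check for swapped buffers or precipitate in the lysis or binding solution, then try another kit lot.

Once the mock works, extract again from frozen feces. If any samples were irreplaceable and you still have their wash flow-through, keep it, as the DNA may be recoverable by ethanol precipitation. Write the ethanol date on the new cap.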